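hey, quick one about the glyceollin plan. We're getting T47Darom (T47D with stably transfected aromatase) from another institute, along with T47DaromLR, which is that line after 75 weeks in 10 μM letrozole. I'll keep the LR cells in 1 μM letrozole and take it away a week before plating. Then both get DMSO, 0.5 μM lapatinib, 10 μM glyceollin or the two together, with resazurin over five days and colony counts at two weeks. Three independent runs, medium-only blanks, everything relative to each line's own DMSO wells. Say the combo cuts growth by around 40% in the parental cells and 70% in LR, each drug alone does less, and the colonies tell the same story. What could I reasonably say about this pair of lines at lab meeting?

Your LR cells get a week without letrozole, which is ample to clear a reversible inhibitor, so they shouldn't be experiencing a hidden third drug. Could they lose their resistant state meanwhile? Adaptations selected over 75 weeks are unlikely to vanish that quickly, and reversion would tend to shrink your difference.

Donated, long-cultured cells can also be misidentified, but that would take a swap or substantial overgrowth, and nothing here suggests either. A routine STR profile would settle it. Ordinary drift over 75 weeks is more plausible, which limits how firmly you can attribute the difference to resistance itself.

Drug-stressed cells might also reduce less resazurin while remaining able to divide, but the matching colony counts argue against a purely metabolic effect.

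You can reasonably say that, in this pair, 0.5 μM lapatinib plus 10 μM glyceollin inhibited growth more in the letrozole-selected line than in its parent, by about 70% versus 40%, and did more than either drug alone, with two assays agreeing. Show the DMSO growth rates alongside. Synergy would need a dose matrix, and a general claim about letrozole resistance would need independently derived lines.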